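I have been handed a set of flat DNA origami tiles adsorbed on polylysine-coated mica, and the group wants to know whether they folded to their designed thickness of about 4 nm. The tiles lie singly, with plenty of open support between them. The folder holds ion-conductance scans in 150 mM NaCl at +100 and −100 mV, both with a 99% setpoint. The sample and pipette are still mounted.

Negative DNA on a positive coating means that the pipette may hover at different distances over each. Averaging my scans won't rescue me, since that standoff peaks around neutrality and drops with either sign of charge. With no stacked tiles, I also lack a step between matching surfaces.

My best route is atomic force microscopy at about 100 pN. If that is unavailable, I must model the standoff.

I would first level and align the scans and find Δh = h(−100) − h(+100). That measures charge contrast, with σ_tile − σ_support ≈ 5.8 Δh in mC/m² for Δh in nm. Next I would simulate Poisson–Nernst–Planck approach curves for our pipette geometry across ±50 mC/m², giving standoff d(σ, V). Repeated approaches over open support, taken in quick succession at both biases, give a standoff difference that I can match to the simulation to find σ_support. Then thickness is h(V) − d(σ_tile, V) + d(σ_support, V).

I would report this as an estimate beside both raw heights. The approach rests on a few lipids, and agreement between corrected polarities is largely automatic, so DNA needs an independent check.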